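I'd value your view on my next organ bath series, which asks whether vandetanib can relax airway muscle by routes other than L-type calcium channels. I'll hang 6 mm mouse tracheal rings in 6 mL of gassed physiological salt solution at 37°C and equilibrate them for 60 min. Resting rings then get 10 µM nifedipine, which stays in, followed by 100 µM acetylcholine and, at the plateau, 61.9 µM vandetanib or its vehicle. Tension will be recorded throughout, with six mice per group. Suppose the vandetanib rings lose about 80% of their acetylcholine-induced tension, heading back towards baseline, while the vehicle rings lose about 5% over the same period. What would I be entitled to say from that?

I picture a muscle cell in one of these rings. After an hour in warm, oxygenated solution, it meets 10 µM nifedipine, ample to block its L-type channels. Acetylcholine then activates its muscarinic receptors, releasing stored calcium, opening other calcium entry routes and sensitizing the contractile machinery. By the plateau, it is holding tension essentially without L-type entry, and that is the state in which vandetanib finds it.

Could the block have lapsed during the wait? Nifedipine is light-sensitive, but it stays in the bath at roughly a hundred times or more the concentration that half-inhibits depolarization-induced contraction. Nearly all of it would have to decompose for L-type channels to carry most of the tension again. That is unlikely over this period in ordinary room light, and shading the bath is easy.

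Could the cell be letting go anyway, through receptor desensitization, acetylcholine breakdown or solvent exposure? The vehicle rings experience the same wait and solvent and lose only 5%, far too little to explain 80%. I also wonder whether 61.9 µM vandetanib simply injures it. Injury would have to disable most of the muscle within one short exposure, which seems less likely than pharmacological inhibition, though recovery after washout would support reversibility.

You would be entitled to say that 61.9 µM vandetanib relaxes most of the nifedipine-resistant acetylcholine contraction in mouse trachea, about 75 percentage points beyond vehicle, and so acts through at least one route other than L-type channel blockade. The result does not identify that route, which could lie anywhere from the muscarinic receptor to the contractile machinery. Nor does it exclude an additional action on L-type channels or establish relaxation at clinical concentrations.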